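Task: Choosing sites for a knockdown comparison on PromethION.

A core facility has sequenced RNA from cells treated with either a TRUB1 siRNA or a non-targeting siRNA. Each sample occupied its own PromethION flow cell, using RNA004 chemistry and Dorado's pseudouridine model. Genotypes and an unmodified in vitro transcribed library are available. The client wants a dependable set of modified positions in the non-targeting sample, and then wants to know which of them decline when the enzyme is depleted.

Cause to keep in mind: RNA004 basecalling removes most of the U-to-C error that marked pseudouridine in RNA002, on PromethION as on smaller devices. A pipeline that requires this error can drop heavily modified targets before the samples are ever compared. One that treats C as modified can mistake variants or mismapping for modification.

Main remedy: Disable any minimum mismatch setting, remove C calls from the modified tally, and rebuild the list as follows.

1. Mask genomic variants. In each sample, require 20 or more valid reads per position, counting only reference matches with a modified or canonical classification.
2. Retrieve the nine reference bases centred on the position, matching the span of the pore model.
3. Measure that 9-mer's false-positive rate in the unmodified library under identical model and threshold settings. The knockdown is no substitute, because it retains pseudouridine. If the library is unusable, issue provisional calls only.
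4. Compute adjusted occupancy = modified/valid − false-positive rate. Retain and rank positions reaching 20% in the non-targeting sample, then compare their adjusted values in the knockdown.
5. Flag low coverage, low-complexity sequence and any other putative modification within five bases as uncertain. Refer positions with abundant mismatch but weak Dorado signal for separate testing.
6. Grant high confidence only to passing positions with independent backing, such as a chemical map of this cell line. Repeat runs show reproducibility alone, and omission from a map does not establish an artefact.

Verification: Estimate chance passes by multiplying the number of positions screened by the binomial probability of reaching the cutoff at the control rate. Systematic errors are additional.

Limits: Reports from other facilities conflict, and accuracy at partial occupancy is unestablished. Check key contexts locally with paired modified and unmodified oligonucleotides, including mixtures. Repeat the calibration after model updates, and keep RNA002 data out of this workflow.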